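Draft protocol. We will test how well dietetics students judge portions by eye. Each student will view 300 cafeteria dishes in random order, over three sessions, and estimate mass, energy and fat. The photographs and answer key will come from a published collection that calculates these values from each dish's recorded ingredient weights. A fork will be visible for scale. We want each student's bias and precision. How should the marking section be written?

Comments. Everyone will be judged against a key assembled from many small records. A slip in any record travels into every total built on it, and the resulting disagreement is blamed on whoever is being tested.

If 150 g of rice is listed as 1,500 g, a student with a perfect eye falls 1,350 g short. A few such dishes would make the whole class seem erratic and inclined to underestimate, and you might set about teaching away a fault that they don't have. Publication doesn't guarantee the key, so it needs an audit before anyone's answers are opened.

1. Tabulate the quartiles, standard deviation and extremes of each quantity, and flag impossible servings.
2. Compare every ingredient with its usual portions, even where the dish total seems reasonable, and confirm the sums.
3. View the flagged photographs. Amend a weight only with independent evidence, such as a clear decimal slip, and recalculate mass and nutrients.
4. Keep real large portions, exclude irreparable records from the corrected key, and log each change.
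5. Mark the same answers against both keys. Report mean absolute error, bias and Bland–Altman limits for each, stating how many dishes were changed or excluded.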